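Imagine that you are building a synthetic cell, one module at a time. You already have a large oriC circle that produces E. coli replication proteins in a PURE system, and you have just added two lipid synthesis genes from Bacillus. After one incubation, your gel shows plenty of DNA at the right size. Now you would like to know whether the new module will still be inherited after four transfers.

Many of you will predict disaster in a shared solution. A shorter circle uses everyone else's enzymes, finishes sooner and wins. But where did that shorter circle come from? If your template was clean, it was probably made when a big circle snapped and was ligated again. That rate can depend on conditions, and if you lower it enough, you can finish before takeover gets going.

So before making any compartments, crowd the solution. Add dextran 200,000 at 8% weight per volume, both inside your dialysis chamber and outside, in all rounds. Start at 50 picomolar and shake for nine hours at 37 degrees. Measure how many times the full-length supercoiled DNA has multiplied, dilute that many times into fresh mix, and repeat.

You should expect your last lane to look much like your first. Your construct is new, though, so run the whole series without dextran too, and sequence at the end, since gels miss rare deletions. Remember that stabilization by crowding is still a hypothesis, and a few good transfers cannot promise you a hundred.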